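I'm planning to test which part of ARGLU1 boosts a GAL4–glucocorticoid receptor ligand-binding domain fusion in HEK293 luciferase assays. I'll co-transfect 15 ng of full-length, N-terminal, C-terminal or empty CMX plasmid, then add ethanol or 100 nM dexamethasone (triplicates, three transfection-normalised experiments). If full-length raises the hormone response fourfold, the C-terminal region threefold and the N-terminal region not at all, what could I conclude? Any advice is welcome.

Let's ask what fragment mapping assumes. It works best on modular proteins whose pieces remain stable and reach the nucleus. ARGLU1 has an arginine-rich N-terminus and a glutamate-rich C-terminus, so splitting it could change abundance or location. That could readily explain an inactive fragment, but hardly undermines an active one. We can check with tagged constructs, blotting and staining.

We also assume the normaliser stays neutral, and ARGLU1 affects transcription and splicing. However, a general shift in either reporter should largely cancel when we divide dexamethasone by ethanol for each construct. To fake a threefold gain, it would need to be large and hormone-dependent, which is unlikely and would show in the raw readings.

So we could conclude that the C-terminal region is sufficient for much of the enhancement of the GAL4–receptor fusion's hormone response in HEK293 cells, which still contain their own ARGLU1. The N-terminal region shows no activity alone, and if it is expressed and nuclear, that supports the C-terminus being required too. We shouldn't read threefold versus fourfold as an N-terminal contribution without comparing protein levels, or claim direct binding from this assay.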